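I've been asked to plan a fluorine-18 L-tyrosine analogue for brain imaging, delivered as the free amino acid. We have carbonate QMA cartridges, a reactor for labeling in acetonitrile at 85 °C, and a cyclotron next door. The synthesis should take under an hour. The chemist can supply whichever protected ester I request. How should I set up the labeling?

Decay isn't my main concern, with an hour's work and a 110-minute half-life. I am more struck that the mixture doing one job may carry reactivity for another, altering the product before I see it. Cell lysate used to make a protein can also phosphorylate it, for example. My equivalent is base accompanying the fluoride, which probably removes the alpha proton and would leave me calling an L/D mixture pure L.

I can't count on neutral tosylate, since it displaces basic anions from the resin and leaves an N-Boc methyl ester nearly racemic. Bicarbonate conditioning makes that eluate more basic still. Protection appears to count for more, so I'll request the N-trityl tert-butyl ester. I'll rinse the cartridge with 2 mL of water, elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol, dry, and check precursor against product by chiral HPLC.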